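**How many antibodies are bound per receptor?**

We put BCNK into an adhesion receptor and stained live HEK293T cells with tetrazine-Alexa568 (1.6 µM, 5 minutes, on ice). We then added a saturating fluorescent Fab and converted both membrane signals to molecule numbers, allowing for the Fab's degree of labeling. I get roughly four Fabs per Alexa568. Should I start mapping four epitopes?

**Best answer:** Hold off, because your denominator counts only receptors that reacted. One Fab per receptor would give the same ratio if a quarter of them carried Alexa568.

That would be unsurprising. Although solution kinetics suggest half to full conversion, the fast stage on living cells ends within about two minutes, and your recipe may reach only around 20%. Longer or warmer staining adds little, while stronger dye gives less than proportional gains and risks damaging the cells.

Repeat the experiment with eGFP on the receptor's cytoplasmic tail. Determine each fluorophore's molecular brightness (count rate divided by particle number) by fluorescence correlation spectroscopy in solution, keeping your imaging settings. Tetrazine quenches Alexa568, so first give that standard 30 minutes with 500-fold excess BCNK.

Collect photon-counting images of 15-40 cells and mask the membrane identically in every channel. Each molecule number is mean counts divided by the product of dwell time and brightness. Total receptor is the eGFP number divided by 0.8. Alexa568 over that total is your labeling efficiency, and Fab over that total is your stoichiometry.

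Not every lab sees such low yields, so let your measured efficiency settle it.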